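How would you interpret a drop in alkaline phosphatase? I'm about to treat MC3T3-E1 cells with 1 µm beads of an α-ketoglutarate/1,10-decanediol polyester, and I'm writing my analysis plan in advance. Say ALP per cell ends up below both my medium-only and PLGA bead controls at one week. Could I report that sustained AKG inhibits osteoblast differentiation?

No, you could only report that this formulation does. Decanediol-based beads can depress ALP in your cells, while the 1,8-octanediol version boosts it, although both carry AKG. The diol coming off may be to blame, but that is unproven. PLGA contains neither diol, so it can't settle this.

Add same-sized octanediol beads, dose both at 20, 60 and 120 µg/mL, and include free diols at their full-hydrolysis levels. Check viability alongside day 7 ALP per cell. Optimize release only among beads that prove harmless and active, and make octanediol your working formulation.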